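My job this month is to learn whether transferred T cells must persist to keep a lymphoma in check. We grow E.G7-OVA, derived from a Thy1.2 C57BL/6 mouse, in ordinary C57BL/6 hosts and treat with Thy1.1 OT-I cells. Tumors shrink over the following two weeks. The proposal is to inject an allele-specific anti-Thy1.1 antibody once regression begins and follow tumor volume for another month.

Could this antibody reach the lymphoma as well as the cells I want to remove? That matters whenever a tumor displays the depletion target, since direct killing can conceal the regrowth that losing immunity would otherwise allow. A T cell lymphoma can certainly carry Thy1. However, this one came from a Thy1.2 animal, and the antibody recognizes only Thy1.1. The transferred cells are the only ones with that allele, so ordinary depletion is appropriate.

I'll set up mice with and without OT-I transfer and randomize each set to anti-Thy1.1 or isotype on the same day. I'll confirm removal using an independent marker, such as tetramer binding, because the injected antibody could mask Thy1.1.

At a prespecified day before controls reach humane endpoints, I'll take mean log volume without transfer minus mean log volume with transfer, separately for each antibody. If that benefit shrinks under depletion, I'll conclude that continued control depends on the transferred cells.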